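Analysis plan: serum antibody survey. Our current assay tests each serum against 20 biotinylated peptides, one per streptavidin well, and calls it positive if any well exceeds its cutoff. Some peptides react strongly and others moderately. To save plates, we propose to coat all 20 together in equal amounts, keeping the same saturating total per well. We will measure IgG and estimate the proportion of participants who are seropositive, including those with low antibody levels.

A prevalence calculated straight from the combined well would probably be too low. Each peptide is supplied at one twentieth of its former amount, and a serum usually reads lower on such a mixture than on its best peptide alone, so some positives turn negative. The loss may come from antibodies finding fewer chances to bind with both arms, or from simple dilution.

We will therefore build the mixture from our most strongly reactive peptides, equimolar and totaling 25 pmol per well. Since laboratories get differing results with mixtures, we will first run about 15 positive sera, including weak and single-peptide reactors, on both the mixture and the separate wells, with identical detection. Negative sera run alongside will give each format its own cutoff at matched specificity. The mixture's cutoff may be higher, which would cost further positives.

The deciding measure will be the number of separate-well positives lost. A moderate peptide will be added only if it gains more positives than it loses. If low-level positives disappear, we will try fewer or stronger peptides. The survey will stay in separate wells until a mixture retains those positives and does so again on independent sera.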